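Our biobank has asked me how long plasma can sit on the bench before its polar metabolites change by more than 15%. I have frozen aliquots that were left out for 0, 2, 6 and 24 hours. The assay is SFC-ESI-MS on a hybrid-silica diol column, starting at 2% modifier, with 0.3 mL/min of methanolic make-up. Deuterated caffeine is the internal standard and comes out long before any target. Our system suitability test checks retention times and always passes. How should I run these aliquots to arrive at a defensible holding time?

First make sure the caffeine area is repeatable, which may well mean starting the gradient higher. At 2%, an early peak enters the source in mostly CO2, and the spray can pulse even with your make-up flow. Your suitability test would miss this because retention is largely unaffected.

For independent errors, the squared relative standard deviation (RSD) of the ratio is approximately the sum of the squared RSDs of analyte and standard. A pulsing standard can contribute scatter about as large as your 15% limit, making stable metabolites fail or concealing real losses.

Work in this order.

1. Scout a pooled extract to 50% modifier. Your column at 40 °C with 20 mM ammonium formate in methanol is a reasonable choice, but confirm that you see every target, as some organic acids and amino acids may be missed.
2. Subtract the gradient delay from the earliest target's retention time and look up the modifier level at that moment.
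3. Begin the new gradient a few points beneath that level, for example at 12% if the target needs 16%. Do not lower it again just to retain caffeine longer.
4. Inject spiked plasma extract about six times under each starting condition. Compare the RSDs of uncorrected caffeine areas, uncorrected target areas and ratios. Erratic early MS peaks alongside steady later peaks, and steady UV areas if available, implicate pulsing. Only preliminary evidence supports this remedy, so let your own replicates decide.
5. Inspect the front of the chromatogram. Targets must remain resolved, or the higher start is unsuitable. If caffeine overlaps the solvent front, or the ratios are less precise than the target areas, substitute a labelled metabolite that elutes among the targets.
6. Add standard-area precision to your suitability test, then run replicate aliquots in random order. For each metabolite, report the longest time through which the confidence interval for change from baseline stays within ±15%.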